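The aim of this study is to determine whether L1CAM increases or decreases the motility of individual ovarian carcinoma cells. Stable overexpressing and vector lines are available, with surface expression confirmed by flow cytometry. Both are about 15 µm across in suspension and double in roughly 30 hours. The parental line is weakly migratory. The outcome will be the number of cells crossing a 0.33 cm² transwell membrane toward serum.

**Primary comparison.** We will seed 2 × 10⁴ cells per insert and fix early. Heavy seeding and long incubation would give larger counts, but L1CAM may make cells bind one another and remain above the membrane. An increase in motility could then be recorded as a decrease.

**Crowded comparison.** Inserts with 2 × 10⁵ cells will run concurrently. Coverage, calculated as cell number × footprint ÷ membrane area, is about 10% in the primary condition and complete in this one, before spreading.

**Timing.** Both lines will be piloted at 4, 8 and 16 hours, since vector cells alone cannot expose aggregation caused by L1CAM. These times may be adjusted but will stay below the doubling time. Upper surfaces will be photographed before swabbing. The endpoint will be the earliest that gives countable migration with both sparse lines predominantly single.

**Low counts.** We will count complete membranes and increase the number of inserts before considering more cells or time.

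**Analysis.** For each density and time, we will calculate R = mean migrated L1CAM cells ÷ mean migrated vector cells. Densities will be compared only at matching times. Similar values will indicate that crowding is an unlikely explanation. If R shifts or crosses one, both values will be reported unpooled, with the sparse value taken as the better estimate of individual motility.

**Supporting measurements.** Single-cell suspensions will be shaken in nonadhesive dishes at about 80 rpm for 15 minutes, and clusters of more than ten cells counted. Because L1CAM can be shed, conditioned medium from each line will be tested in the lower chamber against parental cells.

**Limitations.** Support for reversal is limited, the crossover density is unknown, and some lines give the same answer at either density. A shift would suggest adhesion as the cause without proving it. The primary comparison does not address collective migration.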